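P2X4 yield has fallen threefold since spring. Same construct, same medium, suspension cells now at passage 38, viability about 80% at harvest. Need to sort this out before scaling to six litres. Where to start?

Thaw a low-passage vial today. Cells at passage 38 are my first suspect, followed closely by ageing virus if you use baculovirus.

1. Check the culture. Test for mycoplasma and look for over 95% viability before expression, with doubling about every 24 hours. Give the new cells three or four passages to recover, and discard anything contaminated.

2. Check the virus or DNA. Virus refrigerated since spring may have lost much of its titre, so make fresh stock from bacmid. For transfection, use fresh plasmid and PEI.

3. Compare old and new cells with old and fresh virus or transfection reagents, in duplicate 30 mL cultures. Sample at 48 and 72 hours, since 80% viability is not alarming but could mean you are past peak expression. Assess equal cell numbers by fluorescence size-exclusion chromatography if GFP-tagged, or by western blot.

4. If everything expresses poorly, check the medium lot, incubator temperature, shaking and any CO2 or butyrate used.

5. If expression is normal, follow the receptor through the insoluble pellet, flow-through and eluate, and replace the detergent or resin accordingly. A frozen spring pellet is the ideal control.

Scale up once a single production-size flask gives your old yield per litre, keeping that fill volume for all six litres. Bank the fresh cells early and retire cultures by about passage 30.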